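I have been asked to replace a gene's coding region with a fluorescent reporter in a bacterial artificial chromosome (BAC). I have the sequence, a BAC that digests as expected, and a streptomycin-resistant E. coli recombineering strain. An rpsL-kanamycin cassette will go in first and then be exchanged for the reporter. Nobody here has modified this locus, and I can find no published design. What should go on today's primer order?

I need two pairs, one for each cassette orientation. Copying the gene's direction looks harmless because the cassette has its own promoter and is removed later. But E. coli must propagate the intermediate, and orientation can decide whether it is stable. At human transthyretin, the gene's direction fails and the reverse works. That is only one locus, so I will test both.

U is the 50 sense-strand bases before the start codon, and D is the 50 after the stop. I read the cassette from promoter to kanamycin end and write primers 5′ to 3′. For opposite insertion, the forward primer is U plus the reverse complement of the cassette's last 24 bases. The reverse primer is the reverse complement of D plus the cassette's first 24. Swapping the cassette-binding segments gives the other pair.

I will screen both junctions by PCR, digest positives, and retransform a fresh streptomycin-resistant host. Whichever version keeps its digest pattern and streptomycin sensitivity after regrowth goes forward. The final reporter must follow the gene's direction.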